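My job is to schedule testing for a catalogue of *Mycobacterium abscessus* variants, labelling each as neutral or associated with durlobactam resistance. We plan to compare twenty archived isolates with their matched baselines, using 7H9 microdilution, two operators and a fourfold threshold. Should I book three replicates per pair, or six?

Either number would repeat a single growth condition. Repetition reduces scatter, but it cannot recover a difference that the condition itself conceals.

Here that condition is broth. In laboratory strains, PonA1 loss raises the durlobactam MIC more than sixteenfold on agar and no more than twofold in broth, and nobody knows why. Even six replicates would leave such a variant below our threshold, and I would confidently catalogue it as neutral.

The calendar therefore needs to be built around agar dilution. I will book two independent runs, each with five days at 37 °C, on 7H10 containing twofold steps from 1 to at least 128 mg/L. Each pair goes on together, as 15 µL spots at an OD600 of 0.05, with a susceptible reference and drug-free wells. A rise of at least fourfold in both runs will count as reduced susceptibility, and no variant will be called neutral on broth results alone.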